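Does deeper sampling find what a method tends to miss?

Transposon insertions in plants can be located by amplifying their junctions with neighbouring DNA. One end often yields far more reads than the other, probably because local sequence affects amplification and alignment. Even deep sequencing leaves some real junctions unseen.

Bacterial genomes assembled from short unpaired reads can look nearly complete yet lack half their transfer RNA genes. These sit in repeats longer than a read, which drop out of the assembly however many reads are added.

The mechanisms differ, but both losses follow the sequence and recur on repetition.

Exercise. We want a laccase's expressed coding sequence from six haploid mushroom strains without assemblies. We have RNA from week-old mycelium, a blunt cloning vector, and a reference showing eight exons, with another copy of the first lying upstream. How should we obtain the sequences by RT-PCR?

Solution. Two first exons could give two transcripts. The harder one to amplify would, like the weak junction or omitted gene, appear rare or absent, and we would report its rival alone.

Plants show that even without heterozygosity, the primer can decide the majority clone when duplicated first exons carry different 5′ untranslated regions. Treat this as possible in fungi. Amplify every strain from the start with two non-overlapping forward primers in that region, separately, against one reverse primer. Tally about twelve clones apiece. Wherever they conflict, sequence the genomic locus and match transcripts to copies before choosing.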